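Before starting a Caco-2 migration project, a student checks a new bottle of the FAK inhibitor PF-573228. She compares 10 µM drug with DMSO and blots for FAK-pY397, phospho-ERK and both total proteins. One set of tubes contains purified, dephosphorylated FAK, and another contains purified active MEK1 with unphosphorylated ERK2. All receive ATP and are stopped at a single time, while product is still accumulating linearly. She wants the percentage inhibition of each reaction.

The calculation follows from what produces a phospho band.

In a living cell, the band reflects a balance between kinases and phosphatases, and a drug can disturb both sides. In Caco-2 cells in serum, PF-573228 can lift phospho-ERK above baseline within an hour and keep it there at 24 hours, even as FAK phosphorylation and migration fall. The mechanism is unsettled, and findings in other cells include decreases and no change. Cell experiments therefore need early and late blots to establish the direction.

These tubes, however, contain purified proteins. They have no phosphatases, receptors or gene expression through which such a response could develop. One time point and the ordinary ratio will do.

1. Start with product formation. During the linear phase, the amount phosphorylated is P = v × t, where v is the rate and t is the reaction time.
2. Relate this to the blot. After background subtraction, and within the linear detection range, the phospho signal is a × P. The total signal is b × T, where T is the amount of substrate protein and a and b are detection constants.
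3. Divide the signals to remove loading differences. This gives R = (a × v × t)/(b × T).
4. Compare drug and DMSO on the same membrane. Because a, b, t and T are shared, R(drug)/R(DMSO) = v(drug)/v(DMSO).
5. Calculate percentage inhibition as 100 × [1 − R(drug)/R(DMSO)], separately for each reaction.
6. Repeat with independently assembled reactions, and report the mean and confidence interval.

The student can read a lower pY397 ratio as inhibition of FAK autophosphorylation. An ERK ratio close to that of DMSO, with a narrow interval, would mean little direct effect on phosphorylation by MEK1. Her design answers her question without a 24-hour sample.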